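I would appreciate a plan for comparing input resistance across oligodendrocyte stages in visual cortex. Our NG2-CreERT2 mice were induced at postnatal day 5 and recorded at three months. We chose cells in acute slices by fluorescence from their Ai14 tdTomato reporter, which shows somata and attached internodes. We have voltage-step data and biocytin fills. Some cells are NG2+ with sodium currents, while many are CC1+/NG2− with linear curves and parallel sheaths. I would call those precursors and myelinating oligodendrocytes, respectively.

Your labels are reasonable, and you can go ahead with the comparison. Staging becomes misleading when cells are picked by native GCaMP3, which fades with maturation and leaves mainly earlier stages to patch. You picked yours by tdTomato and could see their internodes, so myelinating cells were plainly available for recording. Their attached sheaths also give direct evidence of their stage.

1. Apply the same recording quality criteria to all cells. Pay attention to series resistance, because it can be a substantial part of the total in oligodendrocytes with low input resistance.
2. Match each recording to its fill and staining. As in any reconstruction, follow processes through individual confocal planes to confirm that the sheaths belong to the recorded soma.
3. Group NG2+/CC1− cells with rectifying curves and sodium currents as precursors. Group the linear, CC1+/NG2− cells with attached sheaths as myelinating. Keep any linear cells with only ramified branches in a separate, putatively premyelinating group.
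4. Calculate input resistance from a small step near the resting potential, dividing the voltage change by the steady-state current change. Subtract any uncompensated series resistance, and use the same step size and measurement window throughout.
5. Compare stages with a mixed model that includes mouse as a random effect, or compare stage averages within each mouse. A log transformation is useful if the resistances are strongly skewed.
6. Plot individual cells together with animal means, and report the difference with its confidence interval. Give the numbers of cells and mice for each stage, the induction and recording ages, and the reporter used for targeting.

You do not need a different reporter or an extra cohort to recover missing mature cells. Describe the sheath-bearing group as myelinating oligodendrocytes, and show a representative fill beside its current–voltage curve so that readers can see the basis for the name.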